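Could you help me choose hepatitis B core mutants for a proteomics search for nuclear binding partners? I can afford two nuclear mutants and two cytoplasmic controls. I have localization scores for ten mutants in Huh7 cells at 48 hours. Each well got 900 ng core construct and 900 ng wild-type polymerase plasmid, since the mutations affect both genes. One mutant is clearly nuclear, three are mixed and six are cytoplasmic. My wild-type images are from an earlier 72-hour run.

Rescore the panel before choosing. At 1:1, polymerase can keep core out of the nucleus, so your cytoplasmic controls could include nuclear mutants. Your clear hit will probably hold, but the other nine are uncertain.

1. Retransfect with 200 ng polymerase and 1,600 ng core plasmid, comfortably under a 1:5 ratio. Prepare a duplicate set with empty vector replacing polymerase.

2. Test your clear hit at 0, 60, 125 and 200 ng polymerase, keeping core and total DNA constant. The ratio is only a rule of thumb, so reduce the dose if nuclear signal declines.

3. Replace the old wild-type images. Wild type may be more nuclear at 48 hours than at 72. Survey a few doses and times, then stain it alongside the mutants under identical conditions and compare expression by immunoblot.

4. Count roughly 500 positive cells per blinded sample in three separate experiments.

5. Pick nuclear mutants that exceed wild type in both sets, and controls that remain cytoplasmic without polymerase. Check all four by fractionation before booking the proteomics.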